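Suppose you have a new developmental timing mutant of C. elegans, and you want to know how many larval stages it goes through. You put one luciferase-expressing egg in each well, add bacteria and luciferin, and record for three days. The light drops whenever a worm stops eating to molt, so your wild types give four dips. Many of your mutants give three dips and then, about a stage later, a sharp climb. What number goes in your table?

Most of you want to write three and add that the worm burst at the vulva. Bursting does increase the light. But this climb sits where a dip belongs, and that can mean the worm entered a molt and couldn't shed the cuticle lining its pharynx. Your entry would then miss a molt, blame the wrong organ, and declare a possibly living animal dead.

So first sort your traces. Which dip normally? Which simply stop molting? Which rise instead of dipping, and which rise after finishing the last dip? Bursting is a reasonable suspicion for that last group. Set aside partial dips too, as possible faulty molts. Number everything by its order within the trace, because a slow mutant's third molt can line up with a wild type's fourth.

Now comes the step that matters most. Stop a run after the climb and take the worms out of those very wells, keeping each matched to its trace. Take some mutants with normal traces too. Can you use your stock plate instead? No, because a strain can have this defect in liquid and look fine on agar.

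Under differential interference contrast, look at the head. Is old cuticle still attached through the mouth plug? Is the pharynx partly torn out? Then check the vulva for extruded tissue. Late-stage embryos inside argue against immediate death, although they don't prove a vulval defect, since starving worms retain eggs.

If shedding failed, write three completed molts and a defective fourth. If you were trying to suppress a three-molt mutant, that is partial suppression. If the worms really burst, your count is a minimum, and cdk-1 RNAi, run beside empty vector, can block vulva formation and expose later molts.

We don't know what produces the extra light, and the link rests on endpoint microscopy of lin-28; lin-46 double mutants. Confirm it in your own strain, and report your culture conditions.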